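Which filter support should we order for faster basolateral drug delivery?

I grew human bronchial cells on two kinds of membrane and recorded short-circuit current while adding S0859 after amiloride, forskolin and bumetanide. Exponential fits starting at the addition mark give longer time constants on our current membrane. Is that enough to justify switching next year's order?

Not yet. S0859 triggers a small, temporary current increase that distorts such fits and might differ between supports. It persists without CFTR activity, and CaCCinh-A01 inhibits it, hinting at calcium-activated chloride channels.

Time it on each membrane under CFTRinh-172, then refit beyond that period. You could subtract those traces, but only if they return to baseline, since S0859 sometimes lowers current independently of CFTR. Pretreating with CaCCinh-A01 is another option if you verify that it removes the increase without reducing CFTR current. Consider switching only if the difference survives.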